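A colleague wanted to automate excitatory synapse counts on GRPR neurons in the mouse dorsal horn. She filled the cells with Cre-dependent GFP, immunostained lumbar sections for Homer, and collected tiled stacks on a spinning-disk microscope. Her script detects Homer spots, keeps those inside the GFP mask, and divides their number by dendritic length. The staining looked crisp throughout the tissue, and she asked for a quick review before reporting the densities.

Those densities would be too low. Many excitatory synapses on GRPR neurons show barely detectable Homer, although adjacent synapses stain brightly and Homer1 mRNA is not reduced. Automated detection inherits that gap, and lowering the threshold admits background.

She should co-inject new GRPR driver mice with Cre-dependent PSD95-tagRFP and GFP viruses, then count red puncta within spines and shafts of dendrites expressing both. Most spines should contain one. Because extra PSD95 can alter synapses, she should also confirm that puncta face glutamatergic boutons and compare spine density with GFP-only controls.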